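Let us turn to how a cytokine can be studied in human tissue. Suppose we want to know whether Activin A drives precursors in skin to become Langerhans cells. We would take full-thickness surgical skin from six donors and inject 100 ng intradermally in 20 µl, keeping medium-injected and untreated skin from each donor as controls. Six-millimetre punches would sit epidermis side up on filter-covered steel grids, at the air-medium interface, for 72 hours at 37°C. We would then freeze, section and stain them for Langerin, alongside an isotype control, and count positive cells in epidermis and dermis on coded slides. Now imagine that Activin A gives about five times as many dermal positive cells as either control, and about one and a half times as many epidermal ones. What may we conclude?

Let's draw the two compartments and ask where the extra cells could come from. Langerhans cells leave the epidermis in cultured skin, so we might be counting migrants in the dermis as new cells. Our controls cover migration caused by culture and injection, but Activin A could add to it. If that were the explanation, though, the dermal gain would come with an epidermal loss. We see a 50% epidermal gain instead. Both compartments have risen, and moving cells from one to the other cannot produce that.

Could Activin A instead preserve cells that the controls lose, or make them divide? For retention alone, the controls would need to lose at least a third of their epidermal cells, which is possible in three days. But holding cells in the epidermis would reduce the supply to the dermis, so we would also need substantial dermal trapping or improved survival to get a fivefold rise there. That is not excluded, but it requires more assumptions. Division is less likely still, since resident Langerhans cells turn over slowly. With no circulation, we can also dismiss recruitment from blood.

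We may conclude that Activin A increases Langerin-positive cells in human skin, and the likeliest reading is that it induces resident precursors, chiefly in the dermis, to take on a Langerhans-like phenotype. Simple migration from the epidermis does not explain the result. The counts do not identify the precursor or prove full Langerhans identity, for which we would treat separated dermis and look for CD1a and Birbeck granules.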